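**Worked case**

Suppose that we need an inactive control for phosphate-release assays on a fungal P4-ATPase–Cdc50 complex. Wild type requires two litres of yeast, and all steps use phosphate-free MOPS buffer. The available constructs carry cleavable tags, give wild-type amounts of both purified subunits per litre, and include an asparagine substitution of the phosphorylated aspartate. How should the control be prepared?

The familiar worry is buffer phosphate swamping the signal, but these buffers contain none.

A subtler issue is the reliance on one substitution to remove one function, since shared structure can make other functions fail with it. In Drs2p–Cdc50p, the aspartate mutation D560N depletes both subunits, which is why the normally yielding dephosphorylation mutant E342Q is preferred. That problem requires a shortfall of complex, which leaves too little to assay and depletes any accompanying contaminant.

Our constructs deliver both subunits in normal amounts per litre, so there is no such shortfall. Grow the usual two litres of the aspartate mutant, purify it beside wild type, and assay equal volumes with and without the activating lipid.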